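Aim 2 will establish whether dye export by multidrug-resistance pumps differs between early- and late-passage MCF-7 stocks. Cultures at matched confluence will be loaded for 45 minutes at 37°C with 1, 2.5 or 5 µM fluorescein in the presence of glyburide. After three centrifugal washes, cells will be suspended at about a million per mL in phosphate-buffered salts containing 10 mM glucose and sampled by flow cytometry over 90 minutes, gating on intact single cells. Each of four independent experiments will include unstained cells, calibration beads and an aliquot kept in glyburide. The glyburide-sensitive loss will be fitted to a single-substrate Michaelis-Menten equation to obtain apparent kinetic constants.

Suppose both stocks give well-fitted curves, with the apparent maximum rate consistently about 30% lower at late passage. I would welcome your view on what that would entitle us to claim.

Your cytometer measures fluorescence per intact cell, which falls through pumping, leakage or dimming. Without pump activity you would still see loss, but it should be similar in the glyburide aliquot, so your subtraction addresses the main alternative.

Cells in simple buffer could run short of ATP or glutathione. However, a million cells per mL will barely dent 10 mM glucose in 90 minutes, and glutathione starts at millimolar levels and generally turns over in hours. Depletion would have to be both severe and different between stocks, which is unlikely.

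Brightness per molecule could also differ, but a 30% reduction through pH alone would need cytoplasm to fall from about 7.2 to roughly 6.6. Cell size is a more plausible influence on a per-cell rate, so record diameters and starting fluorescence before interpreting the difference as transporter density.

Provided the curves bend enough to constrain the maximum, you could claim that the late-passage stock has about 30% lower apparent maximal glyburide-sensitive fluorescein export per cell under these conditions. That is consistent with reduced multidrug-resistance pump activity. It would not identify the transporter, distinguish fewer pumps from slower ones, or establish altered drug resistance or a general effect of passaging.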